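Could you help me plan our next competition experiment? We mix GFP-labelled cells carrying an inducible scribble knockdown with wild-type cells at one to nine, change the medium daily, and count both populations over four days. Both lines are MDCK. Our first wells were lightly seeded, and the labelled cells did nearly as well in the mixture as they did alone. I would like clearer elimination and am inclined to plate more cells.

Scribble-deficient MDCK cells lose through mechanical competition, in which compression kills them, so go ahead and plate more. Sparse seeding is advisable for differentiating mouse embryonic stem cells with mitochondrial defects, where killing needs proline to silence a survival response and crowding probably depletes it. Even there, findings vary among labs and need checking locally.

For your epithelium, try twice and four times the present density, letting the monolayers reach confluence. Include knockdown-only wells at each total density, and confirm that the labelled cells expand less in the mixtures than they do alone.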